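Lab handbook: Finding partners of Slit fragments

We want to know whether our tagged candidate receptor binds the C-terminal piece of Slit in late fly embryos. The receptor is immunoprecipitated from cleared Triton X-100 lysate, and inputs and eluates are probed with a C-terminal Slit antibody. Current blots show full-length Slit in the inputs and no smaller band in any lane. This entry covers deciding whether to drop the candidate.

These blots sample only what detergent extracts, so a missing fragment rules out neither cleavage nor binding.

1. Check your inputs near 80 and 40 kDa, because labs inexplicably differ: some see the former without collagenase, others the latter after digestion.
2. Probe for the 150 kDa N-terminal fragment, which indicates cleavage.
3. Blot dissociation medium, a hot SDS extract of the insoluble pellet, and dissociated cells with and without collagenase (supernatants and pellets), because matrix might retain the fragment.
4. Judge binding only with fragment in the input, remembering that digestion might alter interactions.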